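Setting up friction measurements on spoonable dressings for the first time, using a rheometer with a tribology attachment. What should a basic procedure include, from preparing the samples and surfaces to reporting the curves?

Start with a glass ball on three PDMS pins at 1 N, and keep sample handling identical throughout. Use 35 °C for mouthfeel work or 25 °C for routine comparisons.

- Clean the ball with detergent, deionised water and ethanol, then dry it. Use fresh pins from one batch for each run, since PDMS absorbs oil.
- Run sunflower oil at the start of each day to catch drift.
- Test dressings at the same age. Fold gently, then spoon in a fixed mass that covers the contacts, often around 1 g, avoiding bubbles.
- Lower the ball slowly, cover the cell and wait five minutes before each sweep.
- Sweep logarithmically from 0.1 to 300 mm/s at about ten points per decade, three times. Shear and warmth change the dressing, so read the first sweep as nearly intact product and later ones as worked material. Keep the first, because friction can fall more between sweeps in reduced-fat dressings thickened with starch and gum, and discarding it as running in can hide their difference from full-fat ones.
- Measure at least three fresh loadings per batch, in random order, and average only same-numbered sweeps across them.

Plot friction coefficient against sliding speed on a logarithmic axis, one panel per sweep, with means and standard deviations. Report surfaces, load, temperature and replicate numbers. Record a flow curve as well, since viscosity explains many apparent friction differences.

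Sieve out herbs or seeds, which jam the contact, and report doing so. Add artificial saliva if afterfeel is your main interest. After each run, look inside the cup, because stiff dressings can be pushed clear of the contact and give misleadingly high friction.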